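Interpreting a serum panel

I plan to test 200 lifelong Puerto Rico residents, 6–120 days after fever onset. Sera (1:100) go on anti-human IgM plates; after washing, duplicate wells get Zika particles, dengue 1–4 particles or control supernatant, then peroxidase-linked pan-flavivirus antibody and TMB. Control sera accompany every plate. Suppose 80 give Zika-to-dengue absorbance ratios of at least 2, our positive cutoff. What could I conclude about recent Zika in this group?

The plate captures a sample of each person's IgM, and the antigen wells show which virus that IgM binds better. IgM usually appears within the first week of illness and lasts for months, so your sampling window suits it, although the earliest and latest samples may be weaker.

Most lifelong Puerto Rico residents will have had dengue, so could recalled dengue antibodies raise the denominator and hide Zika? They would have to stay on the plate and produce more than half the Zika signal. Recalled antibody is mostly IgG, which is washed away before antigen is added, so it can neither generate signal nor compete for the particles. The IgM made during a first Zika infection comes largely from newly recruited B cells and generally favors Zika, even in someone with past dengue. Some cross-reactive IgM will bind dengue, but the ratio allows for that by asking which signal dominates. Any remaining effect would push an occasional case below the cutoff, and would not explain 80 sera binding Zika at least twice as strongly. Past dengue is therefore unlikely to change the overall reading.

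Recent dengue should generally give the opposite pattern, with dengue wells equal to or above Zika wells. The control supernatant shows whether a signal is above background, and the control sera show that both antigens are working on each plate.

With those controls behaving normally, you could conclude that about 80 of the 200 people, or 40%, have serological evidence of recent Zika infection, probably within the past few months, and that dengue cross-reactivity is an unlikely explanation for their results.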